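An enzymologist would naturally assume that an enzyme which stays on its mineral particles through several washes has been successfully crosslinked. Yet its binding peptide alone withstands washing. After mild crosslinking, a releasing solution still strips much of it away, probably because too few permanent links have formed. The general point is that a gentle test passes weak and strong attachments alike.

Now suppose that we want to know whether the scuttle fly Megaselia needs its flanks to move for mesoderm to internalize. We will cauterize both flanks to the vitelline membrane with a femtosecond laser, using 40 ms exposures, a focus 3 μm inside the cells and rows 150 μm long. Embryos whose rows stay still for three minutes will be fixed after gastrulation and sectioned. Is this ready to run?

Those three minutes are our washes. The cauterized bond corresponds to the crosslinks, and the real challenge is the pull of gastrulation, which nobody will be watching. If the bond yields, our sections may show internalized mesoderm, and we will declare flank movement dispensable in embryos whose flanks moved.

The enzymologist adds more crosslinker, but our first adjustment is position. Experience in Drosophila is that a focus 2–5 μm below the tissue surface resists at first and then detaches. A focus at the boundary between epithelium and membrane holds throughout invagination, probably because fusion is better there. For Megaselia, that is a suspicion worth a pilot.

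So the plan should wait. Make rows at the boundary, refocusing as the egg curves, and compare them with rows at 3 μm. Film both sets to the end of internalization, and adopt a setting that keeps the rows stationary. Then track both sides of every experimental embryo before fixing it.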